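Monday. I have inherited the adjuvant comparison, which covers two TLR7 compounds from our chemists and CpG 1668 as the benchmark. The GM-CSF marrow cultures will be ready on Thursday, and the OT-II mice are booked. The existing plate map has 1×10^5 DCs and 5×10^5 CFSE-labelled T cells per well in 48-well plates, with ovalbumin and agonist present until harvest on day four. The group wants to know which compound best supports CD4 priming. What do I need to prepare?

Above all, I must cross NO synthase inhibition with cyclooxygenase inhibition from the moment of plating. Each condition gets solvent, L-NMMA at 40 μM, indomethacin at 10 μM, or the pair. These agonists draw both nitric oxide and PGE2 out of GM-CSF DCs, so on the existing map a strong stimulant could score below ovalbumin alone. L-NMMA by itself would leave PGE2 working, and I could mistake the failed rescue for an inactive compound.

I will collect division, live counts and CD4 death, including from wells without antigen. I also need Griess reagent and a PGE2 ELISA. If rescue is partial, residual nitrite and PGE2 will guide my inhibitor titration.

My score will be the agonist-plus-antigen response divided by the antigen-only response under identical inhibitors, since the baseline rises too.

I must resist simply picking the highest doubly inhibited score. Milder suppression and lower mediator levels in solvent wells may be better guides to expansion in mice. That is only a thinly supported correlation, so I will report both results and request immunisations with a day-eleven readout.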